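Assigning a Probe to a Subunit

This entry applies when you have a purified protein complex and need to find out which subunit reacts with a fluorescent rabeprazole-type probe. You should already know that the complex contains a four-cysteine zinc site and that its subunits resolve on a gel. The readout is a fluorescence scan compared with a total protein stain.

1. Treat reductant-free, chelator-free protein with fresh 20 mM N-ethylmaleimide for 10 minutes at room temperature. Otherwise, free thiols can strip or relocate the disulfide-linked probe, which later blocking cannot repair.
2. Leave the blocker in and add probe to 1 µM. Zinc-bound cysteines largely resist capping but still accept probe.
3. After 2.5 minutes, add non-reducing sample buffer. Zinc's protection is incomplete, so speed matters.
4. Titrate the blocker for each new complex, because supporting evidence is sparse. Keep the lowest dose that gives clean labelling.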